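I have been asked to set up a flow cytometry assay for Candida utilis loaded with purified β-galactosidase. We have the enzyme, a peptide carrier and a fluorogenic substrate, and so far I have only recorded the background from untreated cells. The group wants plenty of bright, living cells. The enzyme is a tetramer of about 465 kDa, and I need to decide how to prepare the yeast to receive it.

A rushed protocol would assume that this enzyme needs the wall removed, leaving me pumping fragile spheroplasts through a cytometer for no demonstrated gain. Xfect peptide delivers it about equally well into intact cells, so I will keep the wall and concentrate on buffer, then growth phase. I will harvest in early log, resuspend in salt-free 10 mM MES, pH 6.0, and add preformed complexes for an hour. I expect two to three times the activity of the standard PBS procedure, but strain coverage is thin, so I will run PBS alongside.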